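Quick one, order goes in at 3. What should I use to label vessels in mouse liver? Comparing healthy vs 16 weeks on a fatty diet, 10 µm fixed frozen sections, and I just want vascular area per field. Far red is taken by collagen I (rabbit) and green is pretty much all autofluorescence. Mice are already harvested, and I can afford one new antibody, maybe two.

Order rat anti-mouse CD146, clone ME-9F1, unconjugated, and detect it in the red channel. It labels sinusoids and larger vessels in healthy and fatty liver. If you lack the secondary, make your second purchase a donkey anti-rat Cy3 or similar, cross-adsorbed against mouse and rabbit.

I would avoid relying on LYVE-1, CD32b, CD31 or CD34. As sinusoids capillarize, the first two tend to fall and the others rise, so a change in expression can look like a change in area. CD146 also labels some mural cells, but that matters little once you mask the large vessels. If it is out of stock, goat anti-mouse CD105 is a good alternative, provided none of your secondaries was raised in goat.

For the first run:

1. Block for an hour in 5% donkey serum with 0.1% Triton X-100.
2. Try 2, 5 and 10 µg/mL overnight at 4°C on both healthy and fatty liver, alongside your collagen antibody. Apply secondaries at 1:500 for an hour.
3. Include a fatty section without primary, since lipofuscin also glows in red. If it is troublesome, use TrueBlack if you can borrow some. Sudan Black can add background in your collagen channel.
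4. Check that sinusoids stain continuously from portal tract to central vein in both groups. If fixation has weakened the signal, try citrate pH 6 at about 80°C for 20 minutes.
5. Take about ten fields per mouse at 20x with fixed settings, balancing periportal and pericentral regions. Exclude large vessels and tears, apply one threshold rule and average per mouse.

Fat-swollen hepatocytes push sinusoids apart, so area per field can drop without any vessel loss. Capture the green autofluorescence too, use it to outline tissue and fat vacuoles, and report vascular area per nonfat tissue area alongside your main number.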